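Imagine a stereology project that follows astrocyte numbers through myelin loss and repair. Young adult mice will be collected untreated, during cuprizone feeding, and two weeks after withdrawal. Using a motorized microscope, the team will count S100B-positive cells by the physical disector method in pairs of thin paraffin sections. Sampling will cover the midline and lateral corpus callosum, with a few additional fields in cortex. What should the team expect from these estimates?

Accepting the estimates as total astrocyte numbers would overlook unstained cells and include some oligodendrocytes. Stereology controls sampling bias, but it still depends on the stain.

**1. Where should the team expect cells to be missing?**

They should expect it in the lateral corpus callosum. In this kind of tissue, S100B can miss a third or more of GFAP-positive cells there while labeling nearly all at the midline. The gap occurs in untreated and demyelinating mice and persists into remyelination. Its cause is unsettled, with a distinct subpopulation, faint staining and misassigned GFAP processes all possible. Its size might change with the antibody or preparation, so it cannot serve as a correction factor.

**2. How should they stain and count?**

They should fix the sampling positions and estimate midline and lateral numbers separately. Laterally, they should stain for GFAP, starting at 1:200, and report GFAP-positive cells, because its own coverage is unestablished. Healthy cortex needs S100B or ALDH1L1, since protoplasmic astrocytes there lack detectable GFAP. ALDH1L1 is weak in healthy gray matter, falls from its peak after cuprizone withdrawal, and cannot be assumed to recover the lateral cells. Wherever they use S100B, they must check for labeled oligodendrocytes, first trying a co-stain with a broad oligodendroglial marker or a second astrocyte marker.

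**3. How can they decide where to keep S100B?**

They should co-stain about three mice per time point for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. In blinded z-stacks taken with identical settings, they should count confirmed astrocyte cell bodies lacking S100B, using the midline as a positive control. If the gap appears only in two-dimensional scoring, they should correct the scoring and keep the marker. They can also keep it wherever it misses few astrocytes at every time point. Where it misses many, or the share changes over time, they should switch to a marker or combination with better local coverage.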